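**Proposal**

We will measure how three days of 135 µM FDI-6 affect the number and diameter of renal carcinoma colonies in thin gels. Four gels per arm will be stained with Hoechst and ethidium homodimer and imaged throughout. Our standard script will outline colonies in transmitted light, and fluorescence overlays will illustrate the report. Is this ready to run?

**Review**

Counting stained cultures after injury raises the possibility that the worst affected objects will escape detection. Receptor probes can miss impaired T cells in tumors, for example, probably because their receptors no longer hold the probe well. FDI-6 can leave about half of cells without Hoechst-visible nuclei, potentially unflagged by ethidium, which is why single-cell work needs whole-cell outlines and scores for absent and fragmented nuclei.

Such omissions require the stain to decide what gets counted. Your script finds colonies by transmitted light, so a colony keeps its outline whether or not its nuclei fluoresce.

Please proceed with the standard script. Apply the same settings to treated and control gels, and report colony number and diameter for each gel, with the overlays as illustrations, just as you propose.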